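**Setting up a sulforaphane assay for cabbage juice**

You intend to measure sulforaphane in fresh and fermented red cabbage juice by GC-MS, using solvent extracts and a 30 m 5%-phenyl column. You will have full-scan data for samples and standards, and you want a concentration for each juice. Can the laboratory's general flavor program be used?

A hasty result could understate sulforaphane and credit the juice with 3-butenyl isothiocyanate (3-BITC) that actually formed in the instrument.

**Cause.** A hot oven converts sulforaphane to 3-BITC along the column, even when the inlet and transfer line are cool. This is established for standards on one instrument. Its extent in juice extracts on a 30 m column is unsettled.

**Sign.** Look at m/z 113 for a broad hump just before sulforaphane.

**Remedy.** After 1 minute at 60 °C, heat at 10 °C/min to 150 °C. Remain there for 14 minutes, or longer if elution is incomplete. Set the inlet to 225 °C and the split to 20:1.

**If you need shorter runs.** Inject a working-level sulforaphane standard containing an internal standard three times under each oven program, changing nothing else. The flavor program is acceptable if neither gives a hump and the area ratios agree within repeatability. Unless it passes that check, measure the juices with the 150 °C hold.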